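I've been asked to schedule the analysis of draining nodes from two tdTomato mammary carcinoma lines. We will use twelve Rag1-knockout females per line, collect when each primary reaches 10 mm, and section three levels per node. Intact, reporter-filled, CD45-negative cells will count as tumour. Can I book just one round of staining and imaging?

Unequal growth would be most people's worry, but collecting at one size deals with it. I'm more interested in identifying cells by a protein that has had time to travel, since recipients can pass for producers. Root cells can glow with fluorescent protein made by their neighbours.

To fool this scoring, the reporter needs a CD45-negative collector. Immunocompetent mice supply one in follicular dendritic cell networks, which retain tdTomato regardless of metastasis, apparently as immune complexes. There I would need CD21/35 and IgD to exclude them.

But Rag1 knockouts have no mature B cells, and so lack both antibodies and mature follicular networks. Macrophages will still swallow tumour material, and the planned rule already rejects them. I'll book one round of CD45 and DAPI staining for the 72 sections, score them blinded, and treat each mouse as one replicate.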